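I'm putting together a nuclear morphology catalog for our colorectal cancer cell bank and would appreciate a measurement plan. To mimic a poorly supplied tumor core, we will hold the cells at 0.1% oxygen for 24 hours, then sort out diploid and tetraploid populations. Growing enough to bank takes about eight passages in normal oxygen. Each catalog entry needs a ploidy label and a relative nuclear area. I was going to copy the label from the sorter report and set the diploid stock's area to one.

Split off a flask before the hypoxia step, and let its sorted diploids, grown for the same number of passages, define an area of one. Diploids taken from a severely hypoxic culture can develop nuclei resembling those of tetraploids as they expand, whereas unexposed diploids should remain stable. Your current scheme could mislabel one stock and understate enlargement in both.

Collect both ploidies from each flask, using a cell cycle reporter to keep diploid G2/M cells out of the tetraploid G1 gate. Record purity, and repeat the sort independently so that contaminant outgrowth is easier to recognize.

Photograph these four populations and the parental cells after sorting, at passage four, and at banking. Confirm that the reference has stayed steady, and plot log2(area / reference median) on shared bins. In each entry, list oxygen history, passage, median ratio, and the fraction above the reference's 95th percentile. Assign the ploidy label from DNA cytometry at banking, and have users recheck it at use.

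This behavior is known from one Ewing sarcoma line, so your serial images will show whether it extends to these colorectal cells.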